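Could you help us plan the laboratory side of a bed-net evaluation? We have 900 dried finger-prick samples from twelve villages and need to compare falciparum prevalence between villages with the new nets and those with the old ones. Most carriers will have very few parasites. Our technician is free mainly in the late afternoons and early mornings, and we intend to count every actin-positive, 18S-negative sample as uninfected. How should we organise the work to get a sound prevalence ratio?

Your ratio depends on detecting light infections, so first give your technician an unbroken block of time. Splitting extraction between afternoon and morning invites overnight lysis. At 65 °C in guanidine thiocyanate, that can turn light infections negative while strengthening actin. Prevalence would be understated, and the ratio could be distorted if parasite densities differ between groups.

Use 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris (pH 6.0–6.5). Give the spots one hour at 65 °C with shaking, and go directly through silica binding, washing and elution. Unstarted cards can remain dry until tomorrow.

Mix both village groups within each batch, and add a blank and a control spot near 2,000 parasites/mL. Count someone as uninfected only when that control amplifies for 18S too. Repeat failed batches before calculating prevalence, and allow for village clustering in the analysis.

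This approach still needs field validation, so begin with a few known weak positives from your area. Use their parasite Ct to settle any procedural question.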